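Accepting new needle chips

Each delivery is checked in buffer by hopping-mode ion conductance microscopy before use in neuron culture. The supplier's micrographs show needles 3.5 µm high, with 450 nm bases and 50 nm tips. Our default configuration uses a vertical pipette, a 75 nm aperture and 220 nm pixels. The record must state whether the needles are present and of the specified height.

Each pixel records where the approaching pipette's current fell to the setpoint. Nearly parallel walls scarcely affect that current, so intact needles can yield only substrate readings.

1. Calculate the wall angle, arctan[(base − tip)/(2 × height)]. Ours is about 3° from vertical, with tips smaller than the aperture and pixels, so never reject a chip for a flat default scan.
2. Angle the pipette and hopping axis to θ = 33° above the chip, so that the walls can restrict current.
3. Set hops above height/sin θ, about 6.4 µm, to clear isolated needles.
4. Rescan after turning the chip, because shadows extend height/tan θ, about 5.4 µm.
5. Correct the slope and report w sin θ + u cos θ, where w points back along the pipette and u is perpendicular and upward. Untransformed needles look like steps.
6. Measure grid noise at this angle, since it may rise.
7. Verify settings, shape and lack of damage on a reference chip by electron microscopy, because detection limits are poorly established.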